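You might read a pollution model's output and blame garbage fires for too much of a city's airborne carbon. Omitting gas combustion from the sources can raise the garbage estimate while hardly changing the fit, probably because gas's marker compounds must be assigned somewhere.

Pollutant uptake by plastic sets a similar trap. Force a single exponential through zero, and an early burst of uptake inflates the rate constant. Both models push what they can't describe into the number you wanted.

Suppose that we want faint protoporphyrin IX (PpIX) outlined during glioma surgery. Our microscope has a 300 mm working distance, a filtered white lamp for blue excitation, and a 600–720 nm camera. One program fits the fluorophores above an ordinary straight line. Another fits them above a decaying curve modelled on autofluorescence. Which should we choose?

The decaying curve sounds more physical, but it too has an incomplete list of sources. Our missing contributor is lamp light that gets through the filter and bounces off tissue. It can outweigh autofluorescence, so the total background rises. The mismatch enters the residuals and amplitudes, and, unlike the garbage estimate, weak PpIX probably shrinks, because its peak lies towards the short end. We could overlook the faint margin.

Take the straight line, and make sure that its slope can have either sign at every pixel. Keep PpIX and photoproducts nonnegative, and inspect residuals on normal tissue. Then display PpIX only where its amplitude exceeds that pixel's 99.99% confidence half-width.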